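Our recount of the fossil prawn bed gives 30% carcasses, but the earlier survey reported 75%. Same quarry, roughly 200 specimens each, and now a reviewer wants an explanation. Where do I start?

Start with how each survey defined a carcass. With about 200 specimens each, the sampling margin is only six or seven percentage points per estimate, so chance won't explain a 45-point gap. I would check these in order:

1. The criteria probably differed. One team may have counted every articulated prawn, while the other required muscle or gut. Relying on laminated endocuticle can also inflate carcass counts, because thin-shelled moults can retain it, so score lamination alone as indeterminate. Compare definitions, use of UV and treatment of uncertain specimens, then recalculate with one rule. If the bed routinely preserves muscle, use its presence or verified absence, with loss of just the carapace supporting a moult.
2. You may have sampled different layers. A single mass mortality surface can supply most of a collection's carcasses, so split the counts by horizon and quarry position.
3. Collecting or counting may have been selective. Keeping the best specimens favours carcasses, while including fragments favours moults. Apply one completeness threshold and count each part and counterpart once.

The quickest test is to have two people blindly rescore about 50 randomly chosen earlier specimens using your criteria. A result near 30% points to classification, whereas one near 75% points to real differences between the collections. If the material is unavailable, apply the earlier criteria to your own.

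Give the reviewer carcass, moult and indeterminate counts under both definitions, with confidence intervals and scorer agreement. If the old records cannot settle it, say that the estimates are not directly comparable.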